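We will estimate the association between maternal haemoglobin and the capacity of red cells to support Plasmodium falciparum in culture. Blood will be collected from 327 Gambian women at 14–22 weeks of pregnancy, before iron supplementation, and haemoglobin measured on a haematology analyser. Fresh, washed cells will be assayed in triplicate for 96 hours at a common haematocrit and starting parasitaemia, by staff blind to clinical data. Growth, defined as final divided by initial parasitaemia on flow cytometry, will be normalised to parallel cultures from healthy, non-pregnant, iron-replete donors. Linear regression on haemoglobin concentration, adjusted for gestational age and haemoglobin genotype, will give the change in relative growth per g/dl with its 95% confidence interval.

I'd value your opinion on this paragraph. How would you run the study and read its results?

Let's imagine that we get a wrong slope although the donor controls grew well and the triplicates agreed. The fault would have to lie in something particular to the women's samples that also tracks haemoglobin.

We could first suspect something carried in with the blood, such as antimalarial drugs or existing parasites. Washing removes plasma antibodies and most free drug, though some drugs persist inside cells. To create the slope, exposure would have to be both common and concentrated at one end of the haemoglobin range. A few affected samples are more likely. We can record recent treatment, draw blood before any preventive sulfadoxine-pyrimethamine dose, and check the fit without infected or treated women.

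Next we could suspect the cytometer, since reticulocytes and residual white cells take up nucleic acid stains. Background matters most in the small starting parasitaemia, where it could depress the ratio. With white cells removed and sensible gating it should be minor, and an uninfected well from each woman would show it.

Finally, a common haematocrit means more cells per well when cells are small, roughly a quarter more at 70 than at 88 fL. But we measure fold change in the infected fraction from a common starting parasitaemia, so that difference largely cancels, provided cultures stay dilute and fed through both cycles.

None of these is likely to overturn the result, so we would run the study as written, with similar storage times for participant and donor cells. We would expect a positive slope, since iron-deficient red cells tend to support less growth. With 327 women, its 95% interval should span roughly 0.11 residual standard deviations either side per standard deviation of haemoglobin. We would report it per g/dl as an association with red cell support for growth in culture, which does not by itself establish causation or clinical malaria risk.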